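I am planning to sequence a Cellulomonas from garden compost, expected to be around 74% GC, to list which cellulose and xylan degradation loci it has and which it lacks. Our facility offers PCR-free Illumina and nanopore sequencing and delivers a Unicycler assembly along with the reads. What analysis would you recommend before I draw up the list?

Build a second assembly from the nanopore reads alone, at about 70× coverage, polishing with Illumina reads if the chemistry is older. Beyond roughly 70% GC, short-read-first hybrids like Unicycler's can drop whole clusters and over a tenth of the genome, even with excellent libraries. Cluster loss occurs in Pseudonocardia with older nanopore data, but laboratories' findings differ, so check your Cellulomonas by aligning the assemblies at nucleotide level. Include every read-supported locus from either. List a locus as lacking only when both assemblies and the raw long reads agree.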